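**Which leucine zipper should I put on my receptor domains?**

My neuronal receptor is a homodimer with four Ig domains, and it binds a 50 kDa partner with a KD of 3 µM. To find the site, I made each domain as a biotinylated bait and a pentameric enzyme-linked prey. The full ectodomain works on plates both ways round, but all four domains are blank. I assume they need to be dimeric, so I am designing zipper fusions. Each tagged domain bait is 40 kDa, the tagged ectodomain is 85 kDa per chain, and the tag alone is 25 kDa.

Before ordering zippers, run all four existing baits by surface plasmon resonance (SPR). A domain cut from a homodimer can be blank as both bait and prey, yet bind on a chip about as tightly as the full ectodomain. If you save SPR for plate hits, you will never see that. So far, you can say only that the plate assay did not detect binding.

Pentamerisation need not restore the native dimer. Fragments might pair again on a crowded chip, and SPR needs no washes, but neither explanation is established.

1. On a streptavidin chip, capture about 150 response units (RU) of biotinylated tag as the reference. Scale the others by construct mass / reference mass, which gives 240 RU per domain and 510 RU for the ectodomain.
2. Gel-filter the partner immediately before use, in monomeric form if possible. Multimers and aggregates make binding look too tight.
3. Inject about 0.3 to 30 µM, using 20 µl/min for equilibrium measurements and 100 µl/min for kinetics.
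4. Subtract the reference and fit the plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Compare KD and dissociation rate with those of the immobilised ectodomain.
5. Compare fitted Rmax with captured response × partner mass / fragment mass, here 240 × 50 / 40 = 300 RU. A much lower value with normal KD suggests that only some molecules are active.
6. As a precaution, retest negatives at higher density with a matched reference.
7. Check that duplicate injections superimpose after regeneration, and repeat with independent preparations.

Specific, saturable binding with near-intact affinity places the main site in that domain, although it does not show that dimerisation is unnecessary. The evidence for such recoveries is thin, so there is no guarantee. If all four stay negative, check folding and oligomeric state, and then make adjacent pairs and your zipper fusions.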